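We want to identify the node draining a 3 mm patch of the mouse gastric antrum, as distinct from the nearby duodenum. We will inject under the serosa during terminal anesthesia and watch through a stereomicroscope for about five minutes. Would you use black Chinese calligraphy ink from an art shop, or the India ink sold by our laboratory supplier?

Best answer: These look like two grades of one material, but your readout depends on transport, and products with the same pigment need not travel alike. When one fails to leave the tissue, the result looks exactly like an absence of drainage. You could make a flawless antral injection, see nothing, and wrongly rule out the correct node.

Next door, in the intestinal subserosa, the difference is clear. Calligraphy ink stays confined and marks the node within seconds, whereas India ink, like graphite, stays confined without visibly draining. Particle size is one untested explanation. The evidence is qualitative and covers one brand of each, so treat it as a lead for the stomach.

Start with calligraphy ink, AMI if available, undiluted. First inject 10 µl under the ileal serosa with a 29G needle, and require a compact deposit plus a darkened lymphatic and node within a minute. Then test the antrum in another mouse, recording before you inject and checking that the pocket stays inside your patch. If nothing drains, try another calligraphy ink before reaching for 2% Evans or Chicago blue, whose spread could carry colour into the duodenum.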